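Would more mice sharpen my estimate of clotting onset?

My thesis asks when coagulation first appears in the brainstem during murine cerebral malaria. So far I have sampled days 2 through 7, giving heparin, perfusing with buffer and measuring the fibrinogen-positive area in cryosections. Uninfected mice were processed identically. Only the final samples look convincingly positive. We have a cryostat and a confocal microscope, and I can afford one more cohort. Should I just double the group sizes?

Larger groups improve power, but they cannot recover material lost during preparation. Coagula initially drift or attach weakly, so your buffer probably carries them away. Matching the controls will not reveal this, and your estimate could be several days late.

Put the extra animals into an unperfused group at every time point, without heparin. Live imaging can catch transient coagula in superficial cortex, but the brainstem requires sections.

Decapitate under deep anaesthesia, promptly remove and halve the brain, and immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection. Retained plasma will bind your fibrinogen antibody, so replace total stained area with counts of discrete aggregates verified by a fibrin-specific or platelet marker. Set thresholds on unperfused, uninfected brains with an identical delay to fixation, since blood also clots after death.

Compare each preparation against its own controls, with the mouse as the replicate, and report both dates. An early rise confined to unperfused tissue points to washout. Run a pilot first, because this immersion approach rests on reasoning and has not been validated for the purpose.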